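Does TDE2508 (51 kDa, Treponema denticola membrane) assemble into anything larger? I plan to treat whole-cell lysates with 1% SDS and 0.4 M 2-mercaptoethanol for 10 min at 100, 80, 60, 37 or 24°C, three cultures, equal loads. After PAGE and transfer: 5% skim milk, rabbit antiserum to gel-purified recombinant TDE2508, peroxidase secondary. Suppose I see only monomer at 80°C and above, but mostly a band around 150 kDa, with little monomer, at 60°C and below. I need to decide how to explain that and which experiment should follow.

The first thing I would ask is whether the upper band really contains TDE2508, since mildly treated lysate retains structures that boiled lysate lacks. T. denticola's abundant Msp has a similar subunit size and forms heat-labile oligomers, so it is the obvious impostor. However, your immunogen was recombinant, so it should not have carried Msp. An unrelated band also would not explain why your monomer disappears just as the upper band appears. You would need both cross-reaction and loss of the true signal, which is much less likely than one protein changing state. Nonspecific aggregation fits poorly too, as it usually smears and, for membrane proteins, often worsens with heat.

The comparison with your markers is less secure. They are unfolded and coated with SDS, whereas a surviving complex retains structure and binds detergent differently, so the errors do not cancel. A folded monomer is unlikely to run at three times its mass, but the error could alter your subunit count. TDE2508 bound to roughly 100 kDa of other protein would also look the same as a trimer.

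I would conclude that TDE2508 forms an SDS-resistant complex that dissociates between 60 and 80°C and probably does not depend on disulfides. A homotrimer is the leading candidate. Next, establish its composition: immunoprecipitate from unheated, detergent-solubilised membranes, excise the 150 kDa band and identify its proteins by mass spectrometry, with a deletion mutant or preimmune serum as the control. TDE2508 alone would support a homo-oligomer, while a specifically enriched partner in comparable amounts would indicate a mixed complex.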